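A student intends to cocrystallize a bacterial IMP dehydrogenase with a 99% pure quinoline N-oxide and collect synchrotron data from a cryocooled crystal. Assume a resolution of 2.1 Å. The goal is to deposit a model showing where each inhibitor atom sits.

**Why might building the supplied compound fail?**
Its oxygen can appear on a ring carbon instead of nitrogen. Purity describes only the starting material, and restraints make the wrong isomer look respectable.

**How should the student locate that oxygen?**
The student should calculate a difference map before adding ligand or site waters, then exclude a flipped ring. Density adjoining nitrogen supports the N-oxide, while density 1.2–1.4 Å from a neighboring carbon indicates migration.

**Supposing that it clearly sits on carbon, what should be deposited?**
The student should deposit the rearranged isomer and report both the added and modeled compounds.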